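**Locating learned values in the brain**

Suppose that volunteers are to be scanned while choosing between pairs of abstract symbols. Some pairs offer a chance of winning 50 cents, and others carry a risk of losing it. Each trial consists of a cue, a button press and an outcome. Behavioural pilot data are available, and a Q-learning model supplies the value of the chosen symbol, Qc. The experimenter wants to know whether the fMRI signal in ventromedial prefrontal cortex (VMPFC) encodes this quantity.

Regressing the signal on Qc alone cannot answer the question. As Qc grows, people become surer of their choice, and VMPFC activity also follows confidence. Left unmeasured, confidence can pass for value. Accuracy and response time are inadequate substitutes: people feel surer when pursuing gains than when avoiding losses, even at equal accuracy.

The trial therefore needs another event. Between every choice and its outcome, ask for the probability, from 50% to 100%, that the better symbol was chosen. Then build one general linear model with cue, response, rating and outcome events, in which

cue amplitude = b0 + b1 × z(Qc) + b2 × z(confidence).

Here z denotes standardisation within participant and run, with gain and loss trials pooled, which makes the two slopes comparable. Turn off serial orthogonalisation, since it awards shared variance to whichever predictor comes first.

Within an independently defined VMPFC region, test both slopes against zero and compare them by paired t-test. Value coding beyond confidence requires a reliable b1. A null b1 does not establish that value is absent, because ratings may capture internal value better than the learning model does.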